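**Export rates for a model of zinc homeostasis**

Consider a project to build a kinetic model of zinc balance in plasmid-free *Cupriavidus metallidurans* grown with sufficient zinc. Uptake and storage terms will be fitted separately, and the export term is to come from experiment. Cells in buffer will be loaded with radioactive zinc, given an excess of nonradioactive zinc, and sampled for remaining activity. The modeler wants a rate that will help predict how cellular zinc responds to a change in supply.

The customary procedure is to chase with a large excess, such as 1 mM, and enter the decay constant as the export constant, but this treats a dose-dependent number as a fixed property of the cell. In this strain, when zinc-replete and in buffer, initial net radiotracer efflux is about 40% slower at 1 mM than at 0.1 mM. A model would carry that difference into every prediction that depends on export.

The chase also changes the pool being modeled. In growth medium, 1 mM leaves the cells with around ten times as much associated zinc as 0.1 mM, and radioactivity reveals none of this extra load. Overload is the likely cause of the slowdown in buffer, although label could instead be trapped by zinc precipitating or binding outside the cytoplasm. In either case, slower label loss does not by itself demonstrate less total export.

Obtain the model input as follows.

1. Pulse the cells with 1 µM radioactive zinc for 20 minutes.
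2. Measure the starting cell-associated activity, A(0).
3. Add unlabeled zinc to 0.1 mM and measure A(t) at intervals for 20 minutes.
4. Calculate the retained fraction, F(t) = A(t)/A(0).
5. Take the negative of the initial slope of F(t) as the net fractional loss per minute.
6. Store this value together with the medium and chase concentration.

Even 0.1 mM roughly doubles cell-associated zinc in growth medium and is not expected to halt tracer uptake, so the value is not a one-way export constant for undisturbed cells.

To extend the model to another organism, first divide a loaded batch between the usual chase and a tenfold lower one still far above the tracer, and try the lower dose first if the higher consistently retains more label. For the present strain, fit the model's predicted net tracer loss at 0.1 mM to the measured curve.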